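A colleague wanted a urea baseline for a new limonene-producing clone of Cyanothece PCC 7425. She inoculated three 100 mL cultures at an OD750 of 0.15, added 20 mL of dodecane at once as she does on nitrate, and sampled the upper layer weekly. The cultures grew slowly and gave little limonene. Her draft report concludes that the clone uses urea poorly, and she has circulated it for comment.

The conclusion is premature because every flask contained dodecane from the outset. This strain tolerates the solvent well on nitrate but is inhibited by it when dilute on urea. Her design cannot separate that injury from poor urea use. Early trapping probably saved little limonene, while lost growth would depress production for the rest of the run. She should repeat the work as follows.

1. Supplement nitrogen-free BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. Rinse the cells twice in nitrate-free medium. Start them at an OD750 of 0.15 on either 1 mM urea or 2 mM nitrate, at 30°C and about 19 µmol photons/m²/s.
3. In each medium, let three cultures grow for 72 hours before adding 20% dodecane, which then stays on. This is the key change. Overlay another three immediately, and keep three free of solvent.
4. Supply 1 mM urea, or 2 mM nitrate for the controls, about every four days. Avoid urea doses above 2 mM, which shorten healthy growth, and watch for yellowing after 7–10 days.
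5. Divide each overlaid culture's growth by solvent-free growth in the same medium. A ratio clearly under one implicates the dodecane.
6. Compute titer as (overlay concentration × overlay volume remaining + limonene taken in earlier samples) ÷ culture volume. Select the timing on this figure, since a stunted culture can look respectable per cell.
7. If the delayed cultures are still inhibited, try a later addition or more inoculum.

She should expect urea to reach no more than about half the nitrate yield even then. The 72-hour figure has limited support and may not be optimal, and it is unknown whether waiting works through higher density or acclimation to urea. Her nitrate routine can stay as it is wherever growth is unaffected.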